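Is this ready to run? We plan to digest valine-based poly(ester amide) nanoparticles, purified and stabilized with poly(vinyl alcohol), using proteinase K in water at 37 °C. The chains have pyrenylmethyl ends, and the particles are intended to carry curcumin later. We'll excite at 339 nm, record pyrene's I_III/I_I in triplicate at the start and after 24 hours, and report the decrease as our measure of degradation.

Irreproducible spectra are the usual concern with these dispersions, but your stabilizer addresses that.

I'm less comfortable that a probe of local surroundings is standing in for reaction progress, with its direction assumed beforehand. Such a probe reports only what is immediately around it, which needn't resemble the bulk material. Its surroundings can also change more than once during a reaction, and two readings won't reveal that.

Your plan assumes that pyrene starts somewhere oily and ends in water. Yet these particles can hold a hydrophobic drug while giving pyrene a polar environment, perhaps because of backbone groups, absorbed water or labels at the surface. You would find no decrease, and might call a degradable polymer resistant.

In this material, I_III/I_I starts at a water-like 0.61 or so and rises to about 0.67–0.69 on hydrolysis. With proteinase K it can then slip back to around 0.65, possibly because fragments aggregate, so change the schedule as well as the expected sign.

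Measure I(387 nm)/I(376 nm) on intact particles, and establish the range with a portion kept in 2 mM NaOH for 24 hours at 37 °C. Read the digest every few minutes at first, always at one temperature, since the valine polymer peaks at about an hour with 6.5 µg/mL particles and 167 µg/mL enzyme. Continue until the ratio levels off. Report a rise that enzyme-free controls lack as evidence of degradation, and use time to the peak to compare rates, remembering that degradation is still incomplete then.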